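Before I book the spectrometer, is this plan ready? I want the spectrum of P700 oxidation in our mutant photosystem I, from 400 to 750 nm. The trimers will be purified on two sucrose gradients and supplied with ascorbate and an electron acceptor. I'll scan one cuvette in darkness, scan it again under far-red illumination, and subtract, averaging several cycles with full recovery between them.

You're assigning a signal to a structure while also measuring its surroundings, which can credit it with a neighbour's properties. A tension probe shows a misleading rim at cell edges, probably because the optical slice catches free membrane curving up beside the adhered membrane.

With photosystem I, the neighbour is loose carotenoid, which creates false features at 350–520 nm when one preparation carries more than another. That requires unequal amounts on the two sides of the subtraction. Your scans contain the very same molecules, and loose carotenoid doesn't absorb far-red light, so its contribution cancels.

Go ahead with the twice-purified material. Subtract dark from illuminated, average the cycles, and read the bleaching near 430 and 700 nm in the usual way.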